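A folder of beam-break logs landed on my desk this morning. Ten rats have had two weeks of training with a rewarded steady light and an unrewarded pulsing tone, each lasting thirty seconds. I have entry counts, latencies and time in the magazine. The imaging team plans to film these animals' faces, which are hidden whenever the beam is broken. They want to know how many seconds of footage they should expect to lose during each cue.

Do I need anything beyond time in the magazine? I would if I were judging how well these rats had learned. Some animals reveal discrimination through frequent checks or a fast approach while their total time barely separates the cues. For that job I would show all three measures and supplement them with a first principal component from each rat's standardized trials.

But the request is for seconds of hidden face, and the beam measures that directly. Six one-second visits hide the face for six seconds, just as one long visit of six seconds does. Arriving early costs no extra footage unless it adds time inside, in which case I have already counted it. Differences in style cannot conceal any of the quantity I need, and a standardized score would throw away its units.

I'll total the beam-break time within each cue, keep the zero trials, and average by rat and cue over the latest sessions, since those should best resemble filming days. The team will get both means and the range across rats.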